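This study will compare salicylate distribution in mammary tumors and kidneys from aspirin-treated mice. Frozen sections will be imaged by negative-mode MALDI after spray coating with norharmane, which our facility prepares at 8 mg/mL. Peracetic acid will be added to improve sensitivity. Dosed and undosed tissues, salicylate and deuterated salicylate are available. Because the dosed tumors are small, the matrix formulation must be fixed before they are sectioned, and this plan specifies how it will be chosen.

The matrix is at 8 mg/mL, so the narrow useful range of peracetic acid may sit below its usual position. At 10 mg/mL, the benefit lies near 5 mM, with little effect at 1 mM and a net loss by 10 mM. Preserving the molar ratio (additive in mM = 0.5 × matrix in mg/mL) gives 4 mM. This scaling is untested and the peak is only roughly known, so both values will be covered.

**Concentrations.** We will compare 0, 2, 3, 4, 5 and 7 mM. A broad geometric series is unsuitable because adjacent levels could bracket the entire benefit.

**Preparation.** Equal droplets of 1 mM salicylate will be dried onto undosed tumor and kidney sections in triplicate. Matrix in 70% acetonitrile with 0.1% trifluoroacetic acid will then be applied in 20 passes (70 °C, 0.1 mL/min, 1000 mm/min, 2 mm track spacing).

**Signal.** For each tissue, the endpoint is mean droplet intensity at m/z 137.02 divided by that under additive-free matrix. Background at m/z 154.97 and 248.96 will also be compared. Internal standard normalization will not be used here, because it would cancel shared enhancement.

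**Coating.** Crystal size and uniformity will be assessed by electron or polarized light microscopy, since signal tends to fall as crystals become larger and less even. Only fields on tissue will count, as bare glass is unrepresentative.

**Decision.** A level qualifies if its gain exceeds replicate scatter and its coating is fine and uniform. The strongest qualifier will be adopted, with ties resolved downward. If none qualifies, plain matrix will be retained.

**Validation.** Dosed sections must show no delocalization and must yield the 137.02 to 93.03 transition. Unspotted undosed sections must be blank. Elevated m/z 93.03 in full scans will be investigated as possible degradation.

**Quantification.** Deuterated salicylate will be sprayed with the final formulation, and the analyte-to-standard ratio will be calibrated separately on tumor and kidney.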